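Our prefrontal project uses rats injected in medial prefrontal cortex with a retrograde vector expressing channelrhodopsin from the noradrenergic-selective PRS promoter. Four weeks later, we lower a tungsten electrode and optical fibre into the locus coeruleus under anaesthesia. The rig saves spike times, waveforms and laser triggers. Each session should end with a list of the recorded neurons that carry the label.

Count a unit as tagged when long pulses reliably raise its firing, even if brief flashes do nothing.

1. Record two minutes of baseline, so that you have spontaneous waveforms for comparison.
2. Give fifteen 1 s blue pulses at about 20 mW, 20 s apart. Weakly expressing cells need time to charge, and firing must recover between trials.
3. Tag units with unchanged waveforms and a consistent rise over the preceding second (paired permutation test, p < 0.01). Late spikes are acceptable because labelled cells appear to inhibit their unlabelled neighbours, making relayed excitation unlikely.
4. Log latency and jitter without using them to reject units or mark them ambiguous. Both largely track photocurrent, and insisting on tight locking costs about a third to a half of responsive cells.
5. Confirm that expression is restricted to dopamine β-hydroxylase-positive neurons, because step 3 depends on this.
6. Pilot these settings with opsin-free controls and some collision tests before fixing them. The rationale leans on young rat slices and other labs have had mixed results, so it needs checking on our rig.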